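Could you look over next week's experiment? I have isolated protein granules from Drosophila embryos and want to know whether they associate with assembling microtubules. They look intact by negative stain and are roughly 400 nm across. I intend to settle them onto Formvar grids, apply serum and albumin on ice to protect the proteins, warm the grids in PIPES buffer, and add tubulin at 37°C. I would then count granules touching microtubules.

The main change I would make is to replace your buffer warm-up with warm serum. Cold-blocked film can retain microtubules during polymerization, creating accidental contacts, and buffer supplies no protein to cover any sites that warming exposes.

1. Keep your cold blocks, adding protease inhibitors at 1:100 to the serum, and rinse in cold tubulin buffer.
2. Block again at 37°C for 15 minutes in 10% goat serum with the same inhibitors. Rinse briefly.
3. Float the grids on cold tubulin with 1 mM GTP and 5% glycerol. Incubate at 37°C for about 5 minutes, then fix and stain.
4. Before scoring, examine unblocked, cold-blocked, and twice-blocked grids without granules. Unblocked film should show that microtubules formed. Prolong the warm block if twice-blocked film is not nearly bare. This check matters because the method rests on largely qualitative evidence from one system.
5. Score granules against 400 nm latex beads handled identically. Also inspect tubulin alone for lookalike particles, and granules with GTP alone for damage.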